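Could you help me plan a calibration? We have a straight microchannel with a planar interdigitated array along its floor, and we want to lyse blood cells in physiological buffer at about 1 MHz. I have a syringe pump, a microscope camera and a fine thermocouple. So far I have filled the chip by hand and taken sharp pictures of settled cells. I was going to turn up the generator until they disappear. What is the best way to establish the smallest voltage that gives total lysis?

Keep the pump running for every measurement. Under your conditions, negative dielectrophoresis repels cells from the intense field at the electrode edges and holds them over the centres. Settled cells can therefore survive a voltage that would destroy them as they flowed across the array. Your planned ramp could overshoot, find no endpoint, or end in thermal lysis.

1. Work out the mean speed, u = Q/(width × height), from the flow rate Q. Transit time is channel length divided by u. Begin around 1–2 mm/s.
2. Pump for at least 10 seconds, until the flow is steady, and verify that intact cells leave the unpowered chip.
3. Apply your highest voltage and film both inlet and outlet, ideally at wider sections where cells slow down.
4. Allow several transit times, since cells beside the walls travel slowly.
5. Call lysis complete when moving cells or streaks still enter but no longer exit. Disregard cells already stuck to walls, and make sure cells are not piling up on the array.
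6. Cut the power, confirm that cells return to the outlet, and let the chip cool.
7. Repeat about 1 V lower each time until survivors appear. The last setting that cleared the outlet is your minimum.
8. Run the series at other speeds, expecting faster flow to require more voltage. Report every minimum with its speed and the channel and electrode dimensions.

Keep your thermocouple at the outlet throughout. Red cells deform near 50 °C and rupture near 55 °C, which a chip can reach within a minute. Use short runs and reject any that approach 50 °C.

The evidence for this procedure is narrow and largely visual, so count cells in the collected effluent before relying on a setting. That matters especially in a tall channel, where cells may pass above the strong field.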